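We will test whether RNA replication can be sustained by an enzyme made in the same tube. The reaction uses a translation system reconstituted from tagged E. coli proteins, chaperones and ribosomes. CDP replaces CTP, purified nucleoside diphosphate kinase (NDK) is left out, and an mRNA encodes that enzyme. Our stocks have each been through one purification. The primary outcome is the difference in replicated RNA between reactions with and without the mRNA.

Before collecting data, we will also omit trigger factor. Translation does not require this chaperone, and its preparations can retain high host NDK activity despite stringent repurification. That activity would supply CTP in both groups and obscure their difference. Each remaining tagged protein will pass through two successive affinity columns with stringent washes, starting with high salt and nonionic detergent. Ribosomes will be washed twice in buffer containing 0.33 M KCl and 1% Triton X-100. We expect lower translation yield and will reserve some original mixture for expression checks.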